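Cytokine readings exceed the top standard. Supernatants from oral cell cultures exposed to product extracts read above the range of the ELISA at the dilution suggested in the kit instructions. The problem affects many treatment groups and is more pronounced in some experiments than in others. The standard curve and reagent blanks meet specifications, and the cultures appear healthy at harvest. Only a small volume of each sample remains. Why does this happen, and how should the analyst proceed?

Most likely, the cultures simply secrete more cytokine than the suggested dilution allows for. Kit dilutions are only starting points, and oral cells can release IL-6 or IL-8 at many ng/mL, while standard curves often end between a few hundred and 2,000 pg/mL. Differences in cell density, passage and medium volume readily explain variation between experiments.

The analyst should find the right dilution before using more of each sample. A few microlitres from two or three of the strongest groups and a vehicle control can be tested at 1:10, 1:100 and 1:1,000 in the kit's recommended diluent. Adding 5 µL to 495 µL, for example, gives ample material for duplicates at 1:100. The remaining samples can then be rerun at two dilutions near the middle of the curve, and the corrected values should agree within about 20%. Untreated controls may need less dilution. Samples are best kept on ice and aliquoted at the first thaw.

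The existing controls help identify other causes. High untreated wells suggest dense or stressed cultures, which calls for standardised seeding and handling. High vehicle wells implicate the extraction medium. If that is artificial saliva, even a salt-only recipe can raise IL-8 tenfold or more in healthy oral epithelial monolayers. This varies with recipe and model, so extracts should be compared with blank saliva at the same percentage, and that percentage lowered in future runs if the blank is high. If only the extracts read high, induction is probably real, although an endotoxin test is worthwhile before blaming the ingredients. Cell-free extract, run alone and spiked with standard, checks for assay interference without using any sample, and recovery should be about 80 to 120%.

Readings above the top standard should not be extrapolated, and diluting the developed wells will not rescue them. Any sample that cannot be repeated should be reported as greater than the top standard multiplied by its dilution factor. If several cytokines are needed from the remaining volume, a multiplex bead assay can measure them together in 25 to 50 µL of diluted sample.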